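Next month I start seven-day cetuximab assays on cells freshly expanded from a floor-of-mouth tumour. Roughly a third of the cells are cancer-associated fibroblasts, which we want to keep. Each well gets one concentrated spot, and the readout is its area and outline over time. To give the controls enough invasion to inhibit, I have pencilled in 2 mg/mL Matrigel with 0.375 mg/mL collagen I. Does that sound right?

Even that little collagen lets fibroblasts contract the gel, which can fail by about day five and produce shrinkage resembling a cetuximab response. Seed onto 4 mg/mL Matrigel with nothing added. Let the medium supply the invasive stimulus: half should be complete Endothelial Cell Growth Medium 2, and half should be filtered, fibroblast-conditioned medium. Keep this identical across wells, as its EGF may influence cetuximab sensitivity. Experience with the approach is still slim, so verify that drug-free spots invade and their gels stay in place through day seven.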